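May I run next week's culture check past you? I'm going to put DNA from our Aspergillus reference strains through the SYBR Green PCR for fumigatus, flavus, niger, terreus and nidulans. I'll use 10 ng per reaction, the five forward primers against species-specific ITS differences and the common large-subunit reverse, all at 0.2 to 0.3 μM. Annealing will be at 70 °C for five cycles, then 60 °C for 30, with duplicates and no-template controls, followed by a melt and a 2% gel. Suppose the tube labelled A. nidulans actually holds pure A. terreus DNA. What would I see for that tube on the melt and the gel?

Let's follow the DNA. With all five forward primers in the mix, the terreus primer finds its ITS site and pairs with the common reverse, so we make the terreus amplicon whatever the label says.

Could the nidulans primer, or another, also bind? The ribosomal genes are very similar, but our forward primers sit on ITS differences, and the five cycles at 70 °C favour the perfect match. Annealing at 60 °C is more permissive, but by then the correct product has a head start of up to about 32-fold. A mismatched primer would have to initiate almost as efficiently as the matched one to give a comparable band, which is unlikely. With 10 ng of a multicopy target, the correct product should also swamp primer-dimer, which we can recognise from the no-template controls.

So we expect good amplification, one main melt peak at the A. terreus temperature and one band at the A. terreus size in both duplicates, with no nidulans product. Run beside our authentic terreus reference, the tube should match it on both readouts, revealing the mislabelling.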